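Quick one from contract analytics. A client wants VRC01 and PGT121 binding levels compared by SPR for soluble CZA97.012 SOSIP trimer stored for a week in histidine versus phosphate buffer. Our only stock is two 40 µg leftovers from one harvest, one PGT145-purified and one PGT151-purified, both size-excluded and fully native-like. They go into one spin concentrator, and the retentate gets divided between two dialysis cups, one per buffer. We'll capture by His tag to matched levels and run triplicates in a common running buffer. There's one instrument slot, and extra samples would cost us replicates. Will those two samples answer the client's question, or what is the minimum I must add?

Your two leftovers need not be antigenically identical. PGT145 and PGT151 recognize different quaternary epitopes and can enrich different glycoforms or conformations from one harvest, even when both products are fully native-like. That would matter if each preparation went into its own buffer. You are combining them in one concentrator before dividing, though, so both cups receive the same population, and purification history cannot masquerade as a buffer effect. The same goes for any leached antibody or damage during concentration.

Histidine carryover could compete with the tag on a nickel surface. However, the trimer is diluted into a common running buffer, free histidine washes away before antibody injection, and you are matching captured levels. Slower capture would therefore change the loading time without biasing binding per unit of trimer. Matching also absorbs unequal protein recovery from the cups, while the shared running buffer removes direct effects of the storage buffers on antibody binding.

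Quantity is comfortable too. Even losing half the pool leaves about 20 µg per condition, and capture cycles typically need around a microgram or less, so two antibodies in triplicate are well within reach.

The tempting addition is a day-zero sample. It would tell you how much binding either buffer preserved, but your client asked how the two compare after a week, and each sample is the other's comparator. Running the original preparations separately would likewise spend replicates on a different question. Your triplicates are better kept for establishing the measurement precision against which any difference between these two stored samples will be judged.

Yes, those two samples will answer the client's question, and you need add nothing. Pool, divide, store and run the triplicates at matched capture as planned. I am confident this is a fair comparison of the two buffers.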